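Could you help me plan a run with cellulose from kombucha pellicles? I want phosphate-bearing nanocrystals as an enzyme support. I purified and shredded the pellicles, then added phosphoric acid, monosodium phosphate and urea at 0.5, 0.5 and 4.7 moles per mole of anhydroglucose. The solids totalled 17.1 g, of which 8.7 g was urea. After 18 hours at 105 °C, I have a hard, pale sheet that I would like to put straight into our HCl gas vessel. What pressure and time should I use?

Use about 1.1 bar for four hours, but your sheet needs roughly two more days of heating first. Much of its urea probably remains, and a partly cured, unrinsed sheet will go black within moments of meeting the gas, with no heat applied. That cannot be undone.

1. Put it back at 105 °C with the oven vent open.
2. Plot its weight morning and evening. Wait out both the straight decline and the slower tail, when urea's unstable products are still decomposing. Remove it once the curve is almost flat, a little above 17.1 − 8.7 = 8.4 g. Ignore slight surface browning.
3. Blend it and allow about 6% moisture uptake from the air.
4. Try a spatula tip in HCl. Blackening means the bulk needs further curing.
5. Once a portion passes, hydrolyze the rest, purge the vessel, suspend the solid and adjust to pH 6.5. Wash to under 50 µS/cm and microfluidize.

My time estimate is borrowed from cotton. A dense pellicle may behave differently, so trust your plot over the calendar.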